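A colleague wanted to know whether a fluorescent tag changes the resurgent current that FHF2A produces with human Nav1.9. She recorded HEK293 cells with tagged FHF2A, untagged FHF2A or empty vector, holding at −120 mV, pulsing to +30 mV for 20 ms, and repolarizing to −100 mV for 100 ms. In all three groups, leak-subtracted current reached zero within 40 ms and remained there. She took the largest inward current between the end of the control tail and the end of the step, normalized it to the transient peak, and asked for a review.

Most people would begin by searching the whole step after the tail for its maximum, as she did, and for these data that is correct.

The search becomes unreliable with Nav1.9 at voltages where activation and availability overlap. There, an FHF-independent current, probably window current, builds over tens of milliseconds and persists. It can be mistaken for the resurgent peak, and using it as a baseline understates the real one. Her only repolarization voltage is −100 mV, however, and every group settles at zero and stays there. With no late current to capture, her search lands on the early signal however far it extends.

She can finish with her existing procedure.

1. Apply the same seal, series resistance and leak criteria to all three groups.
2. Keep the starting cursor where the empty-vector tails have largely decayed, and use that position for every cell. Resurgence is fast in this channel, so a needlessly late start loses amplitude.
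3. Read the largest leak-subtracted inward current from that cursor to the end of the step.
4. Divide it by the same cell's peak transient current near −30 mV and multiply by 100.
5. Process the empty-vector cells identically to show how much residual tail and noise contribute.
6. Plot the individual cells and report the difference between tagged and untagged FHF2A with a confidence interval. The width of that interval shows how large an effect of the tag she can exclude.

Her report should give the cursor position and state that the comparison was made at −100 mV, since the conclusion applies to that voltage. The amplitudes she has already extracted can go into the figure as they are.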